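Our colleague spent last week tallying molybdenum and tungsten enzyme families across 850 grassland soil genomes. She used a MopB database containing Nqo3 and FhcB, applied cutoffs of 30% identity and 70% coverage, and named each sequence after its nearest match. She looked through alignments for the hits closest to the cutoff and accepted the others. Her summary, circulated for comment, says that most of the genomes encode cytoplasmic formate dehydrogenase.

The weak point is the set of hits she accepted unseen. A high score shows shared architecture, which formate dehydrogenase also has with the cofactor-less complex I subunit Nqo3/NuoG. Putting Nqo3 in the database was sensible, but nearest-match naming still lets it into the enzyme's tally. Complex I is common in soil aerobes, so her conclusion could change considerably. Only a residue check on the entire set will show by how much.

She should extract the genes from the assemblies, translate through any selenocysteine codons, and align every sequence with verified examples of both proteins. With a solved enzyme as her guide, she should find the metal-ligating position, avoiding the iron-sulfur cysteines. Only cysteine or selenocysteine there qualifies a hit. Clear failures are dropped, and unreadable cases are listed as unresolved. Tree placement and operon context should corroborate the decisions.

The revised summary should give qualifying genomes out of 850, with and without unresolved cases, along with the proportion of hits dropped and the new family order. For now, she has shown only that homologs are widespread.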